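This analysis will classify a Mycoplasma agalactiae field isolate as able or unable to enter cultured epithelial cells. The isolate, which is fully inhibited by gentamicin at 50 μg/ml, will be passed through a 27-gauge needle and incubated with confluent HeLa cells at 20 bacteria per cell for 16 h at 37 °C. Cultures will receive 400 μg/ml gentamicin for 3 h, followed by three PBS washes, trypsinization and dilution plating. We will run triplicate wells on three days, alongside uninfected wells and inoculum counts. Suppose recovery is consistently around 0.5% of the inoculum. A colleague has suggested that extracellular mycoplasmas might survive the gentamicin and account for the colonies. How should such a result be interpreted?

Your colonies will report any viable mycoplasma that stays with the monolayer through gentamicin and washing. Plating cannot tell you where it was, so your colleague's suggestion deserves sizing up. Recovery of 0.5% at 20 bacteria per cell is about one colony-forming unit per ten HeLa cells, or tens of thousands from a well of a few hundred thousand cells.

If the isolate could not enter cells, all of those would have to be extracellular survivors. Growth inhibition is not the same as killing, but gentamicin is bactericidal, its killing increases with concentration, and you are using eight times a fully inhibitory concentration for three hours. I would roughly expect a reduction of three logs or more, with the washes then removing most unattached survivors. Even allowing for some multiplication over 16 hours, that should leave a non-invasive isolate well below your result. Resistant mutants would ordinarily be far too rare to supply one in 200 of the inoculum.

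Shelter within clumps or membrane folds is the more credible version of the objection. However, needle passage disperses the starting clumps, and gentamicin is a small, soluble molecule that readily reaches surface-attached organisms. A few might escape, but it is unlikely that they would account for most of so substantial and consistent a recovery.

I would interpret the result as showing that the isolate can enter HeLa cells and remain viable, with extracellular survival a minor contributor at most. Your uninfected wells do not test killing, so the direct answer to your colleague is to treat a cell-free suspension at the 16-hour density identically, wash out the drug and plate it. I expect few or no colonies. Report the 0.5% as gentamicin-protected recovery, since growth during incubation and several organisms sharing one plated cell prevent it from being an exact entry rate.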